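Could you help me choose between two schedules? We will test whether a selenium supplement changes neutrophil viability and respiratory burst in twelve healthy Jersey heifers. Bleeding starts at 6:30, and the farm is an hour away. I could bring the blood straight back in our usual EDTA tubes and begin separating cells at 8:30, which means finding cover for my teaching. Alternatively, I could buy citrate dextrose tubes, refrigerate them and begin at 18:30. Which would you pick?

Find teaching cover and start at 8:30. Chilled heifer blood gives roughly 90% viable neutrophils for three hours, dropping to around 80% at six, with a weaker burst. By your evening slot, expect a third or more to stain as apoptotic. Citrate dextrose buys no time, because viability declines just as it does in EDTA.

Transport the tubes at a constant 4°C, alternate supplemented and control animals, and log each tube's wait. Unless a comparison with immediately processed duplicates supports a later start, treat 9:30 as your deadline for beginning isolation.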